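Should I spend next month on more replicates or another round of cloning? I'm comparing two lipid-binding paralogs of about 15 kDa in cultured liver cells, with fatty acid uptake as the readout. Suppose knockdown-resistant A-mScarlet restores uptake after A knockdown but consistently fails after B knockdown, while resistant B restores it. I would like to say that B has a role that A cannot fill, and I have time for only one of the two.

Most people would add replicates, but those would only make you more certain about A-mScarlet. Your claim concerns native A.

With small actin-binding proteins in cultured cells, a fluorescent fusion can rescue its own knockdown and yet be unable to stand in for a paralog that the untagged protein replaces. Whether your lipid-binding protein does this is unknown, and one construct lets you check.

Put a stop codon at the end of resistant A in the same vector, removing the tag. Measure uptake in B-depleted cells with each form of A, next to your control, unrescued and B-rescued wells. Also test the new construct against A knockdown, and probe a blot for A so that you can compare both forms directly.

Your claim holds if untagged A is adequately expressed and self-rescues but still fails where B works. If it restores uptake, report substitution at that dose instead. That would not by itself prove interference by the tag, since the untagged construct might make more protein. Spend the month on cloning.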